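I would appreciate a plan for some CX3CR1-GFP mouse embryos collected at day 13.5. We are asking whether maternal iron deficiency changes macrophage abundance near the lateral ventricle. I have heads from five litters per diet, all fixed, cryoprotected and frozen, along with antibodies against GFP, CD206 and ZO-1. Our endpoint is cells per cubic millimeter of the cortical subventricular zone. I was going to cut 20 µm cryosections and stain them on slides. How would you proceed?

Your frozen blocks will do the job. Cryosections cause trouble when the target is the macrophages perched on the luminal face of the ventricle, which come loose during processing. Counting those calls for thick vibratome slices given a second agarose covering before staining. The subventricular zone lies inside the wall, where tissue surrounds and holds each cell, so ordinary sectioning is appropriate.

1. Confirm that the embryos are at matching developmental stages, and code the blocks so that whoever counts cannot tell the diet.
2. Cut 20 µm coronal sections onto adhesive slides. Sample at regular intervals from a random start, covering the same extent of cortex in every head.
3. Dry the slides, rinse off the embedding medium, and block in serum with a little detergent.
4. Incubate with your primary antibodies overnight at 4°C. Wash, add fluorescent secondaries and DAPI, wash again, and mount. Put both diets in every batch, together with a control lacking primary antibody.
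5. Acquire confocal stacks with constant settings, checking that labeling is even through the section.
6. Outline the subventricular zone using the same anatomical criteria throughout, with the macrophage channels hidden. Tbr2 staining on a neighboring section can help if the borders are unclear.
7. Count GFP-positive cells whose nuclei fall inside the outline, and note their CD206 status. Use an optical disector rule so that cut cell fragments do not inflate the total.
8. Divide by the sampled volume, which is the outlined area multiplied by the counting depth, allowing for section shrinkage.
9. Average the embryos within each litter and compare the diets with five litters apiece, since the mothers received the treatment.

Record the thickness of the zone as well, because altered growth could change density without changing cell number. Keep your conclusions to the tissue compartment you measured.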